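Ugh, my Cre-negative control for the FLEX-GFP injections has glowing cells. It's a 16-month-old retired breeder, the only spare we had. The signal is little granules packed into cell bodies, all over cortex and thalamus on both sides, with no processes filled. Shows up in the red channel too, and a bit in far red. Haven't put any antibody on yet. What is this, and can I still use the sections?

That's almost certainly lipofuscin, the autofluorescent pigment that accumulates in aging neurons' lysosomes. Bilateral granules that glow in several channels are classic, whereas leaky GFP would fill cells and processes near the injection and show mainly in green.

The sections are still usable:

- Photograph a few now, then run your usual anti-GFP stain, ideally with a far-red secondary, since your background is weakest there.
- Quench after staining with TrueBlack, diluted 1:20 in 70% ethanol, for about 30 seconds. Rinse in PBS and use an aqueous mountant. Keep detergent out of all later steps, because it strips the quencher.
- For a cheaper option, use 0.1% Sudan Black B in 70% ethanol for 10 to 20 minutes. It adds some red and far-red background, so pair it with a green secondary.
- Treat a Cre-positive section identically to confirm that real signal survives, and include a no-primary section to see what background remains.

If granules persist, image an unused channel and exclude anything that appears in both, or detect GFP with DAB on another series.

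The control hasn't passed yet, since faint leak often appears only after antibody amplification. Look for smoothly filled cells around the needle track, and set aside an age-matched Cre-negative littermate for the next round.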